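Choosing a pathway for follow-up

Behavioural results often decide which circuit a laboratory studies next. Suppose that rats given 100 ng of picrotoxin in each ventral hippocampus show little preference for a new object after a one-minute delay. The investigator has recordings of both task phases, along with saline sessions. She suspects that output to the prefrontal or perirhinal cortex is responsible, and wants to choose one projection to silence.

Before choosing a projection, establish that memory failed. Ventral picrotoxin can cause seizure signs in most rats at the supposedly subconvulsive 150 ng, and still at 100 ng, without shock or water restriction. Signs emerge within 5–30 minutes, just when testing occurs, and rats also sample objects less. Silencing a pathway might thus restore preference simply by limiting seizure spread.

Review each recording for wet dog shakes, twitching, wild running, clonus and falls. Exclude convulsing rats and those exploring for less than 5 seconds in either phase. Compare sampling and line crossings between treatments, then ask whether the drop in (novel − familiar)/(novel + familiar) survives without signs or reduced sampling. If that cannot be shown, repeat at a lower, piloted dose.

Nor does a brief delay point only to cortex. Dorsal hippocampal inactivation can impair one-minute recognition, so test muscimol at both hippocampal sites in counterbalanced sessions. Impairment from ventral disinhibition but not ventral inactivation suggests connected regions, including the dorsal hippocampus. Findings differ across laboratories, so confirm both tolerability and dorsal involvement locally.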